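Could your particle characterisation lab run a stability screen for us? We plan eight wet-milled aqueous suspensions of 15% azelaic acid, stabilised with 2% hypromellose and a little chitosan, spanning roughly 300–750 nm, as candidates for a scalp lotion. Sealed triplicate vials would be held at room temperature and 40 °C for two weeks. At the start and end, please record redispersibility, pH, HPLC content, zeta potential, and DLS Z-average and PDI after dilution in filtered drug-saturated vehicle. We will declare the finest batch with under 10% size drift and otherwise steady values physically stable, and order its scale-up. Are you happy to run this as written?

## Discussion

The decision concerns whether the drug stays finely dispersed, while the main evidence will be a DLS average from a diluted aliquot. Dissolution on dilution is my first worry, but drug-saturated diluent largely handles that. Hypromellose viscosity affects the calculated diameter, though using the vehicle's actual viscosity is routine and a constant error would cancel in the drift. Caking and chemical loss are covered by redispersibility and HPLC.

Then I think about azelaic acid itself. It dissolves at roughly two grams per litre at room temperature, which is high for a nanosuspension, and considerably more when warm. That favours ripening, and vials cooled from 40 °C can deposit dissolved drug onto growing crystals. The polymers may restrain this, but I can't assume they will. Growth needn't shift the whole population gradually, since a few crystals could become plates or needles tens of micrometres long while the rest remain small.

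Would the screen notice? Such crystals are scarce by number, can settle out of the beam, and lie beyond the useful range of DLS. The remaining fines could give an almost unchanged Z-average and PDI even after a meaningful share of the drug had coarsened. HPLC would count the crystals as drug, pH and zeta potential could hold steady, and a loose sediment would redisperse. Every criterion could therefore pass for a lotion that is turning gritty, and choosing the finest batch favours the one with the greatest drive to ripen.

I can't say this will happen, but it is plausible enough that I wouldn't run the screen quite as written. I would add polarised light microscopy of undiluted, redispersed samples, including material from the vial bottom, at the start and end for both temperatures. I would then scale up the finest batch that meets your criteria and shows no new coarse crystals.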